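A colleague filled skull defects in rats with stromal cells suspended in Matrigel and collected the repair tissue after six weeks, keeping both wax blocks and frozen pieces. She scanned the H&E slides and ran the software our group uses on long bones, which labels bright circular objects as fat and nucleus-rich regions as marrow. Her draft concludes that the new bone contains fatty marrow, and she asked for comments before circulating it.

The software recognizes shapes, so it would also label gel remnants as fat and inflammatory cells as marrow. She should stain for perilipin and apply Oil Red O to frozen sections, processing known adipose tissue in parallel. Only perilipin-ringed objects corroborated by lipid staining belong in the fat total. If both tests are negative while the controls work, the objects are probably Matrigel. Meanwhile, the draft should call them spaces of undetermined identity. She should also compare the nucleus-rich regions with native marrow, requiring sinusoids, megakaryocytes and developing blood lineages before writing "marrow-like."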